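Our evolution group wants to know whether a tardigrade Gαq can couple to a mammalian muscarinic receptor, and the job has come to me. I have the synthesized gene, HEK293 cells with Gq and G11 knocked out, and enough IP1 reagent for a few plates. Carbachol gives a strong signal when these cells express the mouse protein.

A flat curve wouldn't rule out coupling. Nematode Gαq can be silent where mouse works, and can need both RIC-8A and extra M3 although neither helps alone. My first transfection will therefore combine Gαq, RIC-8A and M3 plasmids at 3, 2 and 0.6 µg per 10 cm dish. Worm results vary between labs, and tardigrades are an extrapolation, so I'll check by running both additions, each singly and neither, all with and without Gαq. I'm looking for IP1 that climbs with carbachol above its matched control.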